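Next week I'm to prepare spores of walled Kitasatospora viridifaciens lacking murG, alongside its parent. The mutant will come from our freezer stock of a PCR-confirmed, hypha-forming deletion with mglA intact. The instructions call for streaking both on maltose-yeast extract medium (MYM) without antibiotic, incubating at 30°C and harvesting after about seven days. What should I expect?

A wall mutant on routine agar makes me pause, since a medium can block the isolation of a strain even when a substitute enzyme is present. This very deletion isn't recovered by selection on MYM, and is obtained on high-sucrose medium instead, though nobody knows why.

But that obstacle needs a mutant in the making. It applies while cells are losing the gene and founding their first colonies. My job has no such stage, because the stock is already a confirmed deletion, and established murG mutants grow and sporulate normally on MYM.

I expect hyphae and spores from both strains, looking much alike. I'll streak them directly onto MYM, incubate at 30°C and harvest in about a week, as instructed.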